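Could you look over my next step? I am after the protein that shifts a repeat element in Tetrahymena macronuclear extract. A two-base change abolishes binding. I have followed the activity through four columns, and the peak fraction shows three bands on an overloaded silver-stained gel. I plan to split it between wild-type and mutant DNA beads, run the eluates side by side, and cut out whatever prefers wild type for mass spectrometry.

Your single parallel pull-down is the right experiment. That design gets into trouble when a fraction holds a crowd of nonspecific binders, which hide the factor and tempt you to discard everything seen in the control. Then it helps to preclear each half on one bead type and move its supernatant to fresh beads of the other. Your fraction has only three bands, so there is no crowd to remove, and another incubation would just cost material.

Match the DNA loading on the beads, adjust the fraction to gel-shift salt, and use little poly(dI-dC), since pure fractions need less. Bind equal halves for about an hour in the cold, wash identically, and elute with salt steps up to 1 M KCl.

Examine the supernatants and eluates by gel shift and a stain compatible with mass spectrometry. Excise the bands that favor wild type and track with activity, even if traces appear in the mutant lane. Finally, test the identified proteins separately and together for the native shift, as they may form one complex.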